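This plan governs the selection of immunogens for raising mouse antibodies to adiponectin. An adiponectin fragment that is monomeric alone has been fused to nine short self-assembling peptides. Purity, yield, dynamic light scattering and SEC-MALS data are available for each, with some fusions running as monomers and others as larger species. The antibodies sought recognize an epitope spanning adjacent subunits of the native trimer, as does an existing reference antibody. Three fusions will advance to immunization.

Light scattering reports assembly in the test buffer, which need not predict immunogenicity. When an epitope lies within one subunit and the peptide serves only to strengthen the response, an apparently monomeric fusion can perform well and should not be excluded on size. Here the epitope spans adjacent subunits, so it exists only when the trimer forms. Assembly is therefore a proper requirement, and selection will use sizing in the usual way.

1. We will remove constructs with poor purity, precipitation or too little material for the full dosing schedule.

2. We will divide the SEC-MALS mass of each main peak by the calculated mass of one fusion chain. A ratio near three, steady across the peak, will pass. Predominantly monomeric constructs will be excluded. Larger species will be considered only if they are discrete and consistent with assemblies of trimers.

3. We will examine dynamic light scattering at the dosing concentration in formulation buffer and reject aggregated or unstable preparations.

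4. We will test the survivors for binding to the reference antibody, with native adiponectin as the positive control. This is needed because the correct mass does not guarantee the correct subunit interface.

5. We will advance the three binders with the largest stable fraction of correctly assembled protein. Ties will go to smaller or shielded scaffolds, to limit antibodies against the scaffold. If fewer than three qualify, we will redesign the others and leave their places unfilled until then.

6. We will immunize with each selected fusion and with the unfused fragment, holding domain boundaries, antigen dose and adjuvant constant.

7. We will measure serum binding to native trimer, monomeric fragment and scaffold, together with competition against the reference antibody. The preferred immunogen will be the one giving the strongest trimer-specific response.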